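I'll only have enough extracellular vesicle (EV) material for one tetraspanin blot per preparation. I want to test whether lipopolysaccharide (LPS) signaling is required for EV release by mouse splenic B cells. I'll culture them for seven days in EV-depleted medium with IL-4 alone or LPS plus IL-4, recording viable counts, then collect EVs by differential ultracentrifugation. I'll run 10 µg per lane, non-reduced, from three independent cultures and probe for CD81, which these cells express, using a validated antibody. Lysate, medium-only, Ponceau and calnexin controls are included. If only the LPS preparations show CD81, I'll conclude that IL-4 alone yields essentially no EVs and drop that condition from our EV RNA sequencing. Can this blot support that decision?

Your decision needs a missing CD81 band to mean missing vesicles, so it helps to trace what has to happen for that band to appear.

First, cells must survive and release EVs. IL-4 alone will probably leave far fewer cells than LPS plus IL-4, but your viable counts will show that. The medium-only and calnexin controls address background and cellular contamination, while the lysate, Ponceau and non-reducing conditions cover technical failure of the blot.

Next, the cells must put CD81 into those vesicles. Expression in the lysate does not guarantee this, because sorting into EVs is regulated, and LPS activation can change both tetraspanin abundance and trafficking. IL-4-only cells could keep CD81 on their surface or internally while releasing vesicles that carry little of it. Those vesicles would pellet, contain RNA and still give a blank lane. None of your controls distinguishes this from a failure to release EVs, and three cultures would only repeat the ambiguity.

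Finally, loading 10 µg per lane measures CD81 per unit of pellet protein, rather than EVs per cell. If the IL-4 preparation supplies that much protein, it contains something, which could be residual medium protein, debris or CD81-poor vesicles. Switching to another tetraspanin would leave the same problem.

So the blot could show that LPS increases CD81 in the pellet, but it cannot show that LPS is required for EV release or justify dropping the condition. Keep IL-4 alone in the sequencing plan. Before blotting, reserve a few microliters of each preparation for particle counting with and without detergent, subtract the medium-only background and normalize to viable cell numbers over the culture. Let that marker-independent estimate tell you whether IL-4 alone yields too few vesicles to sequence.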